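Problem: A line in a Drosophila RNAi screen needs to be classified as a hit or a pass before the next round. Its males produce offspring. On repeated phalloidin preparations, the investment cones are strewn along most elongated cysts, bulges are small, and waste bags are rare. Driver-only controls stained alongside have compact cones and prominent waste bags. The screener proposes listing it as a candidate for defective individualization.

Action: List it as a hit. Phalloidin misleads when orderly cones and fertility are used to declare a line normal, because enclosure and cytoplasm removal can fail unseen. Such lines need electron microscopy. Here the cones are reproducibly scattered, so the stain has already detected an abnormality and the usual reading applies.

Code the slides, then count organized and scattered cone complexes, bulges and waste bags in several age-matched males per genotype. Report the values per male beside the controls. Confirm the phenotype with a second, nonoverlapping hairpin to guard against off-target effects, and move the gene into the next round.

The offspring do not contradict this call, since a minority of successful cysts can provide sperm. Describe the result as disrupted cone organization consistent with an individualization defect. Avoid presenting the scattered fraction as the total failure rate, which may be higher. Whether the gene acts directly or through an earlier developmental step is a question for follow-up.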